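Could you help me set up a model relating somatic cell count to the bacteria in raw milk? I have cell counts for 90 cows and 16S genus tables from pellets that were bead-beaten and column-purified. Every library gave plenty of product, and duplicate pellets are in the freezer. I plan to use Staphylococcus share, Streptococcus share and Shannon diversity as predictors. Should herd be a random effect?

A genus table reflects the cells that released their DNA, and beads alone can understate all three of your predictors without reducing amplicon yield. A random herd effect is sensible given enough herds, but it cannot repair that.

The bias is not consistent across laboratories, so test spare milk first. Extract replicate portions with and without this pretreatment: lysozyme plus 100 U mutanolysin for 30 minutes at 37 °C, proteinase K for 30 minutes at 55 °C, then 10 minutes at 70 °C. Retain the beads and column in both arms. Compare genus shares, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion.

If the differences exceed replicate variation, re-extract all your duplicates with enzymes. Before doing so, try gentle and hard beating on a digested whole-cell mock that includes your two genera, Corynebacterium and Gram-negatives. Select the setting that best reproduces its stated composition, since extra force can also distort profiles. Then fit your model to tables from that single protocol.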